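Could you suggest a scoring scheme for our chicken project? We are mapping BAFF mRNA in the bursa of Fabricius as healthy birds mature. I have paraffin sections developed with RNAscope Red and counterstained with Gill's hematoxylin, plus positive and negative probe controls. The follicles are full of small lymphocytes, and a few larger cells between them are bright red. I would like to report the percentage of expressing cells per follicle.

Take those slides to a fluorescence microscope before counting. Tightly packed lymphocyte nuclei stain so darkly that they can conceal red dots, leaving you with a percentage that reflects mostly the large, strong expressers. Your chromogen fluoresces, so no new staining is required.

Capture each follicle in brightfield and then through a TRITC/Cy3 filter, exposing for the faint dots. Superimpose the pair, take cell outlines from brightfield, and count fluorescent dots, leaving those on shared boundaries unassigned. Be wary of diffuse glow or anything also visible in green, especially around erythrocytes.

Photograph the negative control identically, and choose intensity, size and dot-count cutoffs that pass under 1% of its cells. A lymphocyte is "not detected" only if it misses those cutoffs in fluorescence and your positive control shows intact RNA.

Masking in bursa is an extrapolation from limited observations in mouse marrow. Test it by calculating, for each cell class, what share of the fluorescence-positive cells you missed in brightfield, and check that modest cutoff changes leave your conclusion intact.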